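Dear colleague,

Cells begin responding to us as soon as we handle them, well before we think the experiment has started.

When primary blood vessel cells are given a plasmid, they often make very little of its protein, and extra DNA is no reliable cure. They probably treat the DNA as an invader and shut down its expression, so delivery undermines its own purpose.

Similarly, yeast mutants unable to make the sugar trehalose die while being diluted in saline for colony counts, probably from osmotic shock. Those deaths can be blamed on the stress under study. The mechanisms differ, but each time a routine step makes cells look less capable than they were.

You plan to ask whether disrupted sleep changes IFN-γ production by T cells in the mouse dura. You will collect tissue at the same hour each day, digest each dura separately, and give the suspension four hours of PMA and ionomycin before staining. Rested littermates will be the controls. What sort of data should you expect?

Your cells, too, face their test straight after an ordeal, and weakened cells tend to drop out before they are counted. Digestion stands where the plasmid and saline stood, probably making stimulation harder to withstand. I would expect sparse live cells and scattered percentages, which could persuade you that sleep makes no difference.

You need no inhibitor or special diluent, only a different sequence. Stimulate the dura while it is whole, and digest it afterwards. One laboratory finds viability substantially better that way, though I can't give you a figure. Use 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A for four hours at 37°C, then collagenase D and DNase I for 30 minutes. As a precaution, spin down the stimulation medium and add any escaped cells to the digested sample.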